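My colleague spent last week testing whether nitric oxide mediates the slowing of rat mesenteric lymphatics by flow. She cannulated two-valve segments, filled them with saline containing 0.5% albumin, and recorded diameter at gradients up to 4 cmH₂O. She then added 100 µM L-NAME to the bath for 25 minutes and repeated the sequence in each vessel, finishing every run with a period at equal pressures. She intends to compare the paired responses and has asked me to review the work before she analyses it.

A hasty verdict would get this wrong by ordering a repeat with L-arginine and separate vessels for the blocker. Those precautions belong to segments with three or four valves, which seldom respond to such gradients in plain albumin saline, probably for lack of shear. Adding 1 mM luminal arginine usually reveals inhibition in them, but it also competes with L-NAME and makes persisting inhibition uninterpretable.

Her segments have two valves and contain no arginine. Most should respond unaided, and nothing has been added to compete with the blocker. Her paired design is the right test of native nitric oxide dependence, and she should proceed as follows.

1. Confirm from the notebook that the pipettes were resistance-matched, with tips near 100 µm outer diameter, and that vessels equilibrated for 45–60 minutes at 37°C and 3 cmH₂O. The recording superfusate should have been albumin-free.
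2. Extract frequency and amplitude for each two-minute step at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O.
3. Keep runs in which amplitude regained at least 75% of baseline within ten minutes of returning to 3/3.
4. Divide each measurement by the 3/3 value from the same run, since L-NAME may shift the baseline.
5. Compare the flow-induced change before and after L-NAME within each vessel. Loss of inhibition supports nitric oxide dependence, while a partial reduction supports a contribution.

Her dose and exposure are appropriate. There is no reason to try 1 mM L-NAME, which progressively weakens contractions without any flow.

Before blockade, she can expect frequency to fall by something like half, although that figure has little evidence behind it and her own untreated runs are the better guide. An occasional unresponsive vessel is unsurprising and should be reported. The analysis can go ahead on the existing recordings.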